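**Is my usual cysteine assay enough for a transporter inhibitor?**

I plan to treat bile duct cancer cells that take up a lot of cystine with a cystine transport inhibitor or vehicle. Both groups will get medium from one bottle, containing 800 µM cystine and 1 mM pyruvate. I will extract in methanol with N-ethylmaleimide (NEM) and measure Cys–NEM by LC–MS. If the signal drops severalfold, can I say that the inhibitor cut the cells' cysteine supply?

**Best answer:** Most people would simply compare the Cys–NEM peaks, and here that is right. Trouble arises when pyruvate differs between groups. In these cells, pyruvate binds cysteine in an adduct that NEM extraction depletes, so a steady Cys–NEM signal may hide a fall in free cysteine. Your groups share one bottle of medium, and you only need the direction of a large change in supply. You need no second extract. Keep NEM, and report a severalfold drop as a fall in chemically available cysteine.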